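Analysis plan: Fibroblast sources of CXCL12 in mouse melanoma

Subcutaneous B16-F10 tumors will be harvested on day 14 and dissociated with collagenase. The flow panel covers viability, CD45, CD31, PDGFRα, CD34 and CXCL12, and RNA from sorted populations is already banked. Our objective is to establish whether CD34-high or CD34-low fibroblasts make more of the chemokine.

The primary endpoint will be internal CXCL12 in each subset. A permeabilized stain alone also counts chemokine held on the cell surface, which may account for most of the CD34-low signal. Brefeldin A does not dislodge this material, and isotype controls do not reveal it.

Cells will spend about four hours in brefeldin A, including digestion. Half of each suspension will be stained for CXCL12 while cold and intact, then fixed and permeabilized (surface). The remainder will be stained after permeabilization (total). Antibody, concentration and cytometer settings will match, with a background control for each half.

Using background-subtracted medians for each tumor and subset, we will calculate internal signal as total minus surface, and surface fraction as surface divided by total. Because fixation alters staining and this correction is unvalidated, we will cross-check it by blocking surface epitopes with unlabeled antibody of the same clone before internal staining.

A subset will count as a producer only if sorted-cell Cxcl12 qPCR agrees, since internal protein could be endocytosed. Tumor and endothelial cells will be assessed before we name a main source.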